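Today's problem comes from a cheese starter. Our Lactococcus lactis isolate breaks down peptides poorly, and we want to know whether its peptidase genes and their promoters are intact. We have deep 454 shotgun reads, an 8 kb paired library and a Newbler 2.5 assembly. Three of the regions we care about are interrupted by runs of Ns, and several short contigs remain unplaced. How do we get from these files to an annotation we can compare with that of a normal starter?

Before you annotate anything, you must get those joins right, because a bad join looks just like a mutation.

The missing pieces may be among your unplaced contigs. When a genome carries several copies of an insertion sequence, Newbler collapses them into one contig, whose tip often runs on into the neighbouring DNA of just one copy. Everywhere else, that tip disagrees with the flank. Insist on end-to-end agreement and you discard the correct bridge. Keep the tip and you may put DNA from another locus into your promoter. Paste the contigs together and you can also duplicate hundreds of overlapping bases, perhaps inventing a frameshift.

So take the 1,000 bases facing each gap and run BLASTN against all contigs, on both strands. Start with identity above 95% and an E-value below 1e-10, judged on the aligned part only. These are working values. Keep properly oriented hits that reach into the gap, even with an unaligned tip. Divide their depth by single-copy depth to estimate copy number. There is no established limit on tip length, so look at each alignment, and ask whether the tip matches another gap's flank. Search onward until the sides meet, reusing repeats as needed.

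Now comes the step that matters most. Align the path, cut off the repeat's disagreeing tips, and keep the unique flank there. Only then build the consensus, counting each overlap once.

If the flanks also join directly, test the insertion first, since target-site duplications can fake an uninterrupted gene. Compare each fill with the paired-read gap estimate. One repeat too short suggests a tandem, while too long calls for checking clipped reads for an empty site. Keep partial-depth alternatives separate. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors with uniquely anchored mates. Use PCR for whatever remains. Now you can annotate.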